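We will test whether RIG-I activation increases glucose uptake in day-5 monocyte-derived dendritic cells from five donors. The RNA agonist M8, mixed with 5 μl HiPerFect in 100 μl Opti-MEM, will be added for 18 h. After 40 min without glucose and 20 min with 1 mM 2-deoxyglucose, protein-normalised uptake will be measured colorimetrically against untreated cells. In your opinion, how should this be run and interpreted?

From the dendritic cell's side, the first event is the arrival of cationic lipid complexes in a little Opti-MEM. Over the following hours, RNA reaches the cytosol, RIG-I signals, and interferon and maturation programmes develop. These generally increase glycolytic demand, and the cell should still be activated at 18 hours.

The lipid itself could cause stress or activation, which untreated cells never experience. To explain the result, however, it would have to rival a potent RIG-I agonist. HiPerFect is relatively mild, so at an ordinary culture volume its contribution is likely to be small, although donor variation makes it worth measuring.

The cell then undergoes washes and 40 minutes without glucose. This can increase uptake in both groups and narrow the difference, but it is too short to undo 18 hours of changes in transporter and enzyme expression. During the next 20 minutes, 2-deoxyglucose is imported and trapped by phosphorylation, so the signal should still reflect the uptake capacity established beforehand.

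Strong stimulation may also kill some cells, and loosely attached cells can be lost during transfers. Measuring protein in the same final lysate corrects for simple losses. Only substantial death would seriously distort the ratio, and a viability measurement at harvest will show whether that occurred.

The experiment can run with the proposed timings, using warm buffers, gentle recovery of floating cells and a blank without 2-deoxyglucose. Each donor should also supply a HiPerFect and Opti-MEM control, ideally with a further well receiving matched non-stimulatory RNA, and activation should be confirmed by an interferon-stimulated gene. The likeliest result is higher uptake with M8, with mock-treated cells close to untreated cells. That pattern supports increased glucose uptake capacity following RIG-I stimulation, while showing strict receptor dependence would require RIG-I or MAVS knockdown.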